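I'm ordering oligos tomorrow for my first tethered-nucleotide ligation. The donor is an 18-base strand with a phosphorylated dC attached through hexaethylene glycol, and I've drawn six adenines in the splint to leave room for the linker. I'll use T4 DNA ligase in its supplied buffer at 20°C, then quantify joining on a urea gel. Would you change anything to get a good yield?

Yes, change those six adenines to two thymidines. An adenine run that long yields some 10 to 40 times less than an equally long thymidine run, likely because it stays stacked and puts the junction beyond the linker's reach.

Make your own buffer with 33 µM ATP or less, as the usual 1 mM lowers yield. Use 4 µM ligase for 3.3 µM donor, plus 1.25 equivalents each of splint and acceptor. Six hours should give about 90% product. Add a mismatched control splint to tomorrow's order.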